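Anyone growing single mammary cells in gel might assume that a well without a visible organoid held no progenitor. Yet replating such wells can yield colonies, because some progenitors make clones too small to notice.

A vaccine designer might equally dismiss an antigen-peptide fusion that forms no measurable particles. It can nevertheless raise strong antibody responses, possibly through interactions with immune cells, and only animal testing shows this. Both judgements demand something that certain true positives lack.

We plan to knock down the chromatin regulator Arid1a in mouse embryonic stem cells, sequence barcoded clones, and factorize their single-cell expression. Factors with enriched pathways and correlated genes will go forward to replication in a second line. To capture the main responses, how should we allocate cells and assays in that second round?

The second round inherits a filter that, like visibility or particle size, passes only conventional positives. We could confirm the orderly programs and miss a widespread irregular response. A factor without enrichment or coherence can represent variability among cells, although that is only a possibility in stem cells. Budget to test it.

1. Carry such factors forward, and recover at least twenty cells per clone.
2. At matched depth, look for lower cell-cell similarity and stronger correlation with clone dispersion than thirty shuffled refits give.
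3. Reserve cells for ATAC, to see whether peak entropy rises with usage.
4. Accept recurrence of these properties as replication, even with different genes.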